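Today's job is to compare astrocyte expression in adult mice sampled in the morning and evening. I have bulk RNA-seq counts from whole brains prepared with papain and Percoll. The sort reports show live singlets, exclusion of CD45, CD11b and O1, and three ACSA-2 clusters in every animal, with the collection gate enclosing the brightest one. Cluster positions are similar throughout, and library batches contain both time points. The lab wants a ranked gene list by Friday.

Before fitting anything, I want to know what went into the tubes. Adult brain sorts become misleading when collection extends down to the fluorescence-minus-one threshold. That takes in ACSA-2-intermediate events, which supply endothelial and neuronal RNA even though few neurons survive. Differences in their share can then resemble gene regulation.

These reports show that only the brightest cluster was collected from every mouse. The middle cluster never entered the libraries, and staining is comparable at both times. I have no intermediate fraction to adjust for and no reason to request another sort.

I will run the normal analysis:

1. I will inspect library depth, sample clustering and cell-type markers as routine quality control.
2. I will remove genes with too few counts to test.
3. I will fit the raw counts in DESeq2 with the design ~ batch + time.
4. I will report genes with an adjusted p-value below 0.05, ranked by shrunken log2 fold change.

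Provided quality control passes, I can read the list as time-of-day differences in the sorted astrocytes.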